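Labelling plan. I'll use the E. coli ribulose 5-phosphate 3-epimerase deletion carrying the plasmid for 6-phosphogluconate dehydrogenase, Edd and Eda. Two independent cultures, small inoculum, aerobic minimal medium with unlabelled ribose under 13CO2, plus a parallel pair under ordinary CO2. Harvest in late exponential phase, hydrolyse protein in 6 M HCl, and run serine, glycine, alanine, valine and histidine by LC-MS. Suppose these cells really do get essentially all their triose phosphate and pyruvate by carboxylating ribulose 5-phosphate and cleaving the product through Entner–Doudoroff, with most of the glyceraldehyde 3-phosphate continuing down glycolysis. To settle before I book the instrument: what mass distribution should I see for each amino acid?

I'll follow a ribose molecule into the cell. It becomes ribulose 5-phosphate and gains 13CO2 as C1 of 6-phosphogluconate. Edd and Eda turn that carbon into pyruvate's carboxyl, leaving glyceraldehyde 3-phosphate unlabelled. Most of that triose then makes unlabelled pyruvate, so the pool is half labelled, or somewhat more after biosynthetic withdrawals. With a small inoculum and exponential harvest, nearly all the protein records this state.

Alanine copies pyruvate. Valine uses two pyruvates, but acetolactate synthase discards one carboxyl, leaving only one chance of a label. Serine and glycine descend from unlabelled 3-phosphoglycerate. Histidine takes five carbons from ribose and one from adenine C2, which comes from the folate pool and is also unlabelled.

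Could background labelling mimic this? Natural 13C gives only about 1.1% M+1 per carbon, which my ordinary CO2 pair measures. The cell also continually fixes CO2 into oxaloacetate, but that label reaches pyruvate's carboxyl only after scrambling through fumarate and returning by decarboxylation. Labelling half the pool that way would take an implausibly large flux. Reversible glycine cleavage could add a little label to glycine and serine, but wouldn't selectively label alanine and valine.

The cell also breathes out unlabelled CO2, increasingly so towards harvest. With a generous 13CO2 supply, I expect modest dilution: even 80% enrichment would only turn 55% labelling into 44%, preserving the pattern.

After natural-abundance correction, I therefore expect serine, glycine and histidine to be almost entirely M+0. Alanine and valine should each be roughly half M+0 and half M+1, with M+1 around 50–60% at high CO2 enrichment and essentially no M+2, even in valine. Under ordinary CO2, all five should be M+0 after correction, with raw M+1 running from roughly 2–3% for glycine to 7% for histidine.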